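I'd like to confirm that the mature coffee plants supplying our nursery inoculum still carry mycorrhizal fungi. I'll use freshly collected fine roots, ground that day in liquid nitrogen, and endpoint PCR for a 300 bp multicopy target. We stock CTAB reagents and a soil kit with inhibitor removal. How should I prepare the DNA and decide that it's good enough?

Decay in storage is the usual fear, but same-day grinding removes it. The risk lies in defining "good enough" beforehand, since a pass mark borrowed from ordinary samples rejects unusual ones that work. Protein biochemists meet this when they require two partners each to pull down the other: real pairs often manage only one direction, possibly because a tag is hidden.

Your equivalent would be demanding clean absorbance ratios. Coffee's phenolic-rich roots spoil the spectrum without necessarily stopping polymerase, so you would throw away informative samples.

Choose the kit. On limited evidence from dried roots, its extracts amplify even around 1.1 for A260/280 and 0.3 for A260/230, while CTAB can fail with slightly higher values. Check that this holds for yours by diluting to a nominal 20 ng/µL, despite the probably inflated reading, and running 2 µL in 25 µL for 35 cycles. A distinct 300 bp band beside a blank water control means good enough.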